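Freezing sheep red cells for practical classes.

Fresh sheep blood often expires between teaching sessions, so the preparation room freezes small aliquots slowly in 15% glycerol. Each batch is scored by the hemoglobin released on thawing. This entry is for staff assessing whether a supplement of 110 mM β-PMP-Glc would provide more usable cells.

Start by resting cells with the supplement for ten minutes at room temperature before cooling.

1. Time every tube and keep it off ice. For human cells, chilling or skipping this rest turns protection into a deficit of about 10–20 points against glycerol alone.
2. Verify the rest using 0, 5, 10 and 30 minutes, warm and chilled, with unsupplemented partners. The limited evidence may not carry over to sheep.
3. Freeze and thaw a test batch before changing the concentration. A half-strength supplement can destroy more cells than leaving it out.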